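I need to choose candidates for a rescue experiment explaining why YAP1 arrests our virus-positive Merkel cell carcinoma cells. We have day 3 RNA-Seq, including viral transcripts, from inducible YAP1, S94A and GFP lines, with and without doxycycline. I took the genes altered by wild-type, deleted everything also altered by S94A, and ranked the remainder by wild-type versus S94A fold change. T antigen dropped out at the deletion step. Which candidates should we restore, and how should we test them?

Rebuild the shortlist before cloning anything, because your filter may have discarded a leading candidate. S94A can raise T antigen expression while wild-type lowers it. A transcript that changes with both constructs can therefore still be repressed through TEAD. Ranking against S94A also inflates any decrease where the mutant drifts upward.

1. Confirm that both proteins were induced and that only wild-type raised CCN1. This checks the loss of TEAD activity but says nothing about the mutant's other activities.

2. For every transcript, estimate L = log2(induced/uninduced) in each line. Fit two contrasts, W = L(YAP1) − L(GFP) and M = L(S94A) − L(GFP), with two-sided tests.

3. Call hits in each contrast, for example at a twofold change and adjusted P ≤ 0.05. Delete a wild-type hit only if S94A moves it the same way, which suggests TEAD independence or overexpression stress. Keep those moving in opposite directions, and rank by W.

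4. Inspect T antigen individually. Expect wild-type to roughly halve it, which puts it near your cutoff. The mutant's increase is unexplained and rests mostly on one cell line, so read its size from your own M. Check that a day 6 large T blot agrees.

5. If large T falls, restore it from a constitutive promoter in the YAP1 line. Run an empty vector and an RB1-binding-defective large T alongside it, and verify by western blot that levels hold after induction.

6. Measure viability and EdU incorporation around day 6, choosing replicate numbers from pilot variance. Dissociate the cultures enzymatically, since YAP1 produces dense clumps.

Expect a partial rescue that requires RB1 binding, with clumping persisting. The rebuilt list supplies candidates for the remaining arrest. Even a successful rescue would not show that TEAD represses T antigen directly, and the viral control region has no consensus TEAD motif.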